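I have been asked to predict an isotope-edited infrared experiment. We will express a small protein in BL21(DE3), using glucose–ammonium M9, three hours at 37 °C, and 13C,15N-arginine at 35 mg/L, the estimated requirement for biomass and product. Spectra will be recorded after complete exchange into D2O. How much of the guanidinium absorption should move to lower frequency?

Water's bending band would be the obvious nuisance, but D2O moves it out of the way.

What bothers me is that the dose comes from bookkeeping, in a host with its own supply. Feedback need not make a cell rely wholly on what I feed it, especially if some gets used for other things. Here, homemade arginine would absorb at the original frequency. I suspect that only a minority of the absorption will shift, and we might wrongly assign the remainder to other groups.

The particular fact to remember is that arginine incorporation can be sigmoidal: low up to about 40 mg/L, but above 85% at 80–120 mg/L. Nobody has established why, and labs disagree on whether it happens. I will propose 100 mg/L of free arginine, added at OD600 0.6, with induction 30 minutes later. First I will compare small cultures at 35 and 100 mg/L by peptide mass spectrometry, and use the measured heavy fraction to predict the shifted share.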